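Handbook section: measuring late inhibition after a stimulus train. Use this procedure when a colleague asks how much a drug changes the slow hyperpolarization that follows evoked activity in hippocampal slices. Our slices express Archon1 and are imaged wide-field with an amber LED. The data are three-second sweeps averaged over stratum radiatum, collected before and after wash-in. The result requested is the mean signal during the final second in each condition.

1. Collect matching unstimulated sweeps in both conditions. Archon1's stability in laser-lit cells does not predict drift in LED-lit tissue, which can fade by several percent per sweep and mimic hyperpolarization.
2. Calculate 100 × (F_start − F_end) / F_start before filtering, because that estimate rests on sparse evidence and your rig may differ.
3. Compute (stimulated − unstimulated) / resting fluorescence within each condition, so changing drift cannot pass for a drug effect.
4. Correct another unstimulated sweep identically. Trust late signals only if they exceed its residual, which shows what drift alone leaves behind.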